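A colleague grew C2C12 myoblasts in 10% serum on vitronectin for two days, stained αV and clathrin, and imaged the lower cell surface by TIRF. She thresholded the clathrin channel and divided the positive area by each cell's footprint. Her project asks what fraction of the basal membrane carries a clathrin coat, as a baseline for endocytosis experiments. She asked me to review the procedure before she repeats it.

Plating on vitronectin and thresholding clathrin is the usual approach, and its flaw appears when the target is large αVβ5 networks. Those need about ten days on vitronectin and mostly lack clathrin, so a short experiment would call for fibrillar collagen I and outlines based on integrin and stonin1. Her target, however, is the clathrin coat itself. She needs no networks, and her mask captures the signal she wants to measure. She should repeat the procedure unchanged, keep the imaging settings and threshold rule constant, and report clathrin-positive area divided by footprint area.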